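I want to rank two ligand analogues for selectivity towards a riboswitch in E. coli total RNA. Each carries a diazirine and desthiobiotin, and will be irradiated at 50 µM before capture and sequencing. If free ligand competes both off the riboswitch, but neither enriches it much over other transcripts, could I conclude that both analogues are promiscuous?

Best answer: You would be judging two small molecules by versions that share a sizeable appendage, and appendages bring properties of their own. In binding assays, adding a dye can turn a soluble peptide insoluble, for unknown reasons.

Here the appendage is desthiobiotin. Installed beforehand, it can pull down enough unrelated RNA to obscure a target, probably because weak tag or linker contacts get crosslinked. Competition at the riboswitch still works. So no, you might be rejecting two selective compounds.

Remake both with a small terminal alkyne, irradiate, and only then click on desthiobiotin azide, even though that costs roughly half your material. Sequence each against a matched ligand-free alkyne probe, and rank them by recovery of the riboswitch relative to unrelated transcripts.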